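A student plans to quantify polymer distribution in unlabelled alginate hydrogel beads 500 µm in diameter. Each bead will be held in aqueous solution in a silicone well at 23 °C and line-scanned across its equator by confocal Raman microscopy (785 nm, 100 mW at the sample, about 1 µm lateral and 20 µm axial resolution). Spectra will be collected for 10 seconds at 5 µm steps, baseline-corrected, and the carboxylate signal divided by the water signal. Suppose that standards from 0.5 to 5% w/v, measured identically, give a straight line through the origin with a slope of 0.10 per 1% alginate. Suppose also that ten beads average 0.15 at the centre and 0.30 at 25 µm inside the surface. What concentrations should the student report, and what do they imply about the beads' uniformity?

I picture an alginate chain held in the network while the scan crosses the bead, taking about 17 minutes for 100 positions. It stays immersed, and the focus rests on it for only about 10 seconds. Would 100 mW disturb it? Water and unlabelled alginate barely absorb at 785 nm, so I estimate heating below a degree, with negligible photochemistry. In a compatible solution, the crosslinked chain should remain where it was.

Would another wavelength give a different profile? It would alter background and resolution, but baseline correction, the water ratio and identically measured standards handle the intensity effects. At 25 µm inside the equator, the bead is roughly 220 µm thick vertically, far exceeding the 20 µm axial resolution. The sampled volume is therefore within the gel, and any blurring into the bath would lower the edge reading, so it could not create this enrichment.

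Dividing by the slope, I would report about 1.5% w/v at the centre and 3.0% w/v at 25 µm inside the surface, both within the calibrated range. The beads are non-uniform, with about twice the polymer concentration near the surface, consistent with alginate migrating towards the incoming gelling ions during formation.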